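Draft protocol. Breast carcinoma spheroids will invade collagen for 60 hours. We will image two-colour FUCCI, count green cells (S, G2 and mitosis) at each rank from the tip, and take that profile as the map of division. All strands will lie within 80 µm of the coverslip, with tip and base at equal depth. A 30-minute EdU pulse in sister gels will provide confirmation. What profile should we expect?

Comments. Signal loss with depth would be the usual objection, but it cannot favour either end when both lie equally deep.

My concern is that a single signal has several sources. When one source falls as another rises, their sum barely registers either. Plants given extra copies of their vitamin B1 genes can make far more vitamin while total transcripts look normal, probably because the native copies are turned down.

Here the sources are S and G2 cells. If their gradients oppose, the green profile may look fairly level or simply follow the more abundant phase, and either could mislead you about where cells divide. EdU would not settle matters, because it shows where cells were hours before dividing.

What can happen in these strands is that replication concentrates at the rear and cells move tipward in G2. Leaders may then be the most frequent dividers and the least labelled by EdU. Not every laboratory finds this, so test for it.

1. Add phospho-histone H3 and cyclin B1 stains to the sister gels. Score G2 as cytoplasmic cyclin B1 without phospho-histone H3.
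2. Calculate G2/S at each rank. Under drift it should climb towards the tip.
3. Map division from mitotic fractions, and verify it by counting divisions per cell-hour in movies.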